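A hurried reader of a levan agar plate would discard every colony without a clear halo. Yet bacteria that cut this fructose polymer can make the agar cloudier instead. Clearing probably requires more thorough digestion, so active clones get thrown away unless cloudy zones are also followed up.

In general, a scoring rule that asks for more than the activity itself will undercount that activity.

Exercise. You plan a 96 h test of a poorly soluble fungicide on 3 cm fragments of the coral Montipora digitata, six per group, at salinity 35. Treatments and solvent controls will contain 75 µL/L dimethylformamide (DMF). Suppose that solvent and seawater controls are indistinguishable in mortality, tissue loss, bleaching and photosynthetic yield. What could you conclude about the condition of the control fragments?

Solution. Stress corresponds to polymer cutting, and the four endpoints to clearing. You could conclude that DMF had no detectable effect on those endpoints. Calling the fragments unstressed would repeat the plate reader's mistake.

What corresponds to the cloudy halo has to be known from corals. This species can eject mesenterial filaments, its digestive threads, below the usual DMF limit of 100 µL/L, while the four endpoints stay flat at fifteen times that limit. The cause is unknown, so don't assume that ejection is an early stage of bleaching.

Preferably, replace the spike with dilutions of a saturated seawater stock, stirred in glass for 48 h and settled for an hour. Otherwise, aim for at most 6 µL/L DMF. Because no safe dose is established, score ejection in both controls, and reduce the solvent if it is commoner with DMF.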